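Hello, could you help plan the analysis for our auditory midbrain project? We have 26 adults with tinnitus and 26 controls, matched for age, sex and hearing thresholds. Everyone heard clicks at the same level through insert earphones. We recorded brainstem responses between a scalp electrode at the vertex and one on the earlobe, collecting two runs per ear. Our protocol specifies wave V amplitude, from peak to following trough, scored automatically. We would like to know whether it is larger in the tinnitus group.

Most people would start by taking one amplitude per person and comparing the group means, and that is the right plan here.

Claims of larger midbrain responses in tinnitus need extra checking when they come from fMRI of the inferior colliculus. There, someone must outline a tiny nucleus and choose voxels inside it. The outline can affect patients more than controls, so an increase seen with hand tracing may vanish with a template. Your signal comes from one standard electrode pair. No anatomical boundary or voxel selection enters the measurement, so there is no outline to vary.

I would proceed as follows:

1. Process every recording with the filter settings, epoch length and artifact threshold in your protocol.
2. Average the accepted sweeps for each run. With group labels hidden, confirm that the two runs show a repeatable waveform, and apply your planned exclusion criteria. Record sweep counts and residual noise.
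3. Combine the runs for each ear and let the software measure wave V from peak to following trough. Check for obvious scoring failures while still blind to group.
4. Average the two ears, unless the protocol specifies one, so that each participant contributes a single value.
5. Plot the values by group. Use Welch's t-test if you matched the groups overall, or a paired test if you recruited individually matched pairs. For Welch's test, divide the difference in means by √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its size.
6. Report each group's mean and standard deviation in microvolts, together with the difference and its 95% confidence interval.

If the interval for patients minus controls lies above zero, report that wave V is larger in your tinnitus group. As with any observational comparison, that is an association, and reduced sound tolerance could contribute to it.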